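Beads bearing the malaria parasite's coat protein are largely ignored by white blood cells at antibody doses that get live parasites engulfed. The crowded natural coat possibly gathers antibody better, although handling may also contribute.

Similarly, three-subunit units of the synaptic scaffold gephyrin fail to hold their partner collybistin in plain buffer. Larger assemblies succeed, probably through additional gephyrin contacts. In both cases, a reduced preparation understates a real interaction.

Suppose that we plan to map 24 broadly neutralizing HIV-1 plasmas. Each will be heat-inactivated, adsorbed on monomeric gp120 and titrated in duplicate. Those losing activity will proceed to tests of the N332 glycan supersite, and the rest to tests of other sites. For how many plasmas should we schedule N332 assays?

The schedule lets a detached component decide what binds the complete structure, although detachment can remove contacts and alter shape. Like the beads and the small gephyrin units, gp120 is a substitute, here for the viral envelope trimer. Antibodies that perhaps prefer trimers, or the virus's own glycans, would stay in solution, and their plasmas would be routed wrongly.

Schedule all 24, because weak depletion does not exclude N332. Test each against existing single and double glycan-knockout pseudoviruses, since these antibodies can use neighbouring glycans, and look for titer losses in more than three strain backgrounds. Findings vary between laboratories, with adsorption missing anywhere from none to about half of N332 responses. Compare both assays for every plasma, and let consistent knockout effects prevail.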